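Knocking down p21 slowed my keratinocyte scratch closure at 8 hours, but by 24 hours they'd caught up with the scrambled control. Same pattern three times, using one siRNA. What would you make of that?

My best bet is a modest delay in early migration, though with one siRNA you can't yet attribute it to p21. Three repeats show that it's reproducible, but an off-target effect would repeat just as well.

Closure at 8 hours mostly reflects movement, and cytoplasmic p21 can inhibit ROCK, so slower migration after knockdown is plausible. The catch-up may simply be a ceiling: if controls close by 16 hours, slower cells have time to draw level. If both gaps are still open at 24 hours, extra proliferation after losing p21 could be compensating, or the cells may just start late and then move normally. Fading knockdown is less likely unless you scratch four or more days after transfection.

I'd repeat it with two independent siRNAs, used separately at about 10 nM, and scratch 48 hours after transfection. Blot for p21 in parallel wells at 0 and 24 hours. In skin, wound edge cells can make p21 from stored mRNA within hours, which may help early closure. That isn't settled and may not hold in culture, so check by staining the scratch edge for p21 protein at 0 and 3 hours.

Run each condition with and without mitomycin C, starting at 10 µg/ml for 2 hours and washing before scratching, after checking that your cells tolerate it. Image the same fields every hour or two, and add a short EdU pulse to confirm that division is blocked. Without a live imager, scratch two plates 12 hours apart to cover the overnight gap.

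Plot distance advanced against time. A shallower slope means slower migration, while a lag followed by a parallel slope means delayed initiation. If mitomycin removes the catch-up while both gaps remain open, proliferation was masking the defect. If only the original siRNA does anything despite similar knockdown, treat it as off-target. Should the siRNAs give mixed results, rescue with siRNA-resistant p21 or use CRISPRi.

Do check your existing time zero images first, since unequal confluence or scratch width can produce this pattern in percentage closure. Culture inserts help with width. Keep calcium constant too, because it changes keratinocyte adhesion and differentiation.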